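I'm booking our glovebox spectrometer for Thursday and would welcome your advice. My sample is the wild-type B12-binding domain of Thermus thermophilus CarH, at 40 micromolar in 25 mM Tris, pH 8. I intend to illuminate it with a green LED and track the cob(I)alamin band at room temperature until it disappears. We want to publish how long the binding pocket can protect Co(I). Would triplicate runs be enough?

Going straight ahead would make the pocket look less protective than it can be, even with perfect triplicates. In Tris, this domain's Co(I) converts to Co(II) within about an hour despite anaerobic handling, whereas in phosphate it lasts longer. Before Thursday, exchange the protein thoroughly in the dark. Try 50 mM sodium phosphate and 100 mM NaCl at pH 7.5, a recipe nobody has yet tuned. Degas, illuminate and allow extra time for the slower decay. Publish the phosphate lifetime with the buffer concentration, pH and temperature beside it.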